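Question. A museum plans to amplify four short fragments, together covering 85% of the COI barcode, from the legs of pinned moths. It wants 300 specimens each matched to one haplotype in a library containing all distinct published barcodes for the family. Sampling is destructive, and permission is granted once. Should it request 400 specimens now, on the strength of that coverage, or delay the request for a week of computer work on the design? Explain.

Model answer. The first option treats the proportion of an identifier that is read as the proportion of identifications that succeed. These are different quantities. Success requires every competing identifier to differ somewhere in the part read, so it depends on how closely the competitors are packed.

Moth haplotypes often differ by one base. If that base falls in the missing 15%, both haplotypes fit equally well. There is therefore reason to suspect that 400 specimens would give fewer than 300 single matches, with no chance to sample again.

The museum should take the week. For bacterial 16S, even six perfect amplicons spanning 80% of the gene leave only about 40% of unclustered Greengenes entries unique, up from 21% with V4. That is a warning, and the COI value must be counted. Simulate amplification of the whole library, remove primers and unread bases, and group entries that agree across all four fragments. Find p, the fraction that amplify and stand alone. Request at least the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ 300, adding a margin for failed extractions and because the museum's moths are not a random draw from the library.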